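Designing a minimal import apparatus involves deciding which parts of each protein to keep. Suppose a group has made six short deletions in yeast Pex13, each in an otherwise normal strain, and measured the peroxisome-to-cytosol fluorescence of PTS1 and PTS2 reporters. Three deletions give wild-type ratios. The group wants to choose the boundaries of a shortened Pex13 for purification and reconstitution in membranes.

A normal cargo ratio shows only that delivery suffices with the amount of carrier present. Yeast can have far more Pex7, the recycled PTS2 carrier, than import requires. A design based on these ratios could therefore discard a segment needed to reuse it.

Before fixing the boundaries, retest the three deletions and the combined truncation beside wild type, at native and reduced Pex7. Include a Pex7 knockout. Repress translation with a tetracycline-responsive riboswitch, and confirm by immunoblot that the strains have similarly reduced levels. Start near one tenth of normal, easing repression if wild-type import fails, since this target has only narrow support. Retain any segment whose removal now lowers the PTS2 ratio while sparing PTS1.

Also examine Pex7 itself at native expression. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total Pex7. An excess over wild type that depends on Pex18 and Pex21 suggests trapping, which is another reason to retain the segment. Only segments that pass both tests are good candidates for removal.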